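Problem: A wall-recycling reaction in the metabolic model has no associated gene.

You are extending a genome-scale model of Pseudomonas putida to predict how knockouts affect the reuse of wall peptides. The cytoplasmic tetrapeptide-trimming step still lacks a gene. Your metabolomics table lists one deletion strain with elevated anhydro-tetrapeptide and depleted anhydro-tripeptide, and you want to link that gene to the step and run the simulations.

Remedy: Verify the link first, or the simulations may disable a reaction that still works. Turnover fragments mirror their source wall, so a missing periplasmic L,D-transpeptidase can produce this same table entry.

Assign the cytoplasmic step if the mutant builds up UDP-MurNAc-tetrapeptide, its digested sacculi keep their 3-3 cross-links, and removing the AmpG importer from both mutant and parent erases their anhydro-tetrapeptide difference in cells and medium. If the wall loses 3-3 links and tripeptide stems while that difference remains, model periplasmic transpeptidation instead. Until you have these measurements, leave the gene unassigned.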